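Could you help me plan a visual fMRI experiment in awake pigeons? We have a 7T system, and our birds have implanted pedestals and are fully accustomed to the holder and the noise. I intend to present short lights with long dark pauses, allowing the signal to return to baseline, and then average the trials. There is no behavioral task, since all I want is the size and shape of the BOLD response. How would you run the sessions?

An averaged visual response depends on the bird having seen the lights, and habituated pigeons left in darkness close their eyes and doze. Removing those trials later may leave too little data, so reward every trial, even without a task.

1. Obtain ethical approval to withhold water the night before, and give free access afterward.

2. Clamp the pedestal, leaving the lower jaw free. Put a receptacle at the beak tip with filling and emptying pumps, and confirm that the bird drinks. With rigid fixation, drinking adds negligible head motion.

3. Offer about 0.2 ml for 1 s within each 2 s light, whatever the bird does. Follow with 28 s of darkness, for five runs of 30 trials.

4. Track drinking with a piezoelectric sensor beneath the jaw, subtracting a neighboring reference to cancel scanner interference. A quiet trace should prompt a check for sleep or satiety.

5. Use single-shot fast spin-echo to tolerate skull air cavities, with a 2 s repetition time and an effective echo time near 42 ms. Place saturation bands over the eyes, and mask them before motion correction.

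6. Analyze the entopallium, since drinking activates nucleus basalis and rewarded cues engage many other areas. Locate it from run one alone. Detrend the remaining runs and average trials as percent change from the preceding 2 s.

7. Fit the stimulus boxcar convolved with A[g(t; α1, β1) − c·g(t; α2, β2)], where g is a gamma density with shape α and rate β. Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the undershoot from pilot data.

Look for a peak of about 1% near 5 s, with a half-maximum width of 4–6 s. These figures are provisional, and the benefit of water has not been quantified, so compare any fading with your drinking record. Regression cannot separate light from simultaneous water. If that distinction matters, add light-only and water-only probes while monitoring the eyes.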